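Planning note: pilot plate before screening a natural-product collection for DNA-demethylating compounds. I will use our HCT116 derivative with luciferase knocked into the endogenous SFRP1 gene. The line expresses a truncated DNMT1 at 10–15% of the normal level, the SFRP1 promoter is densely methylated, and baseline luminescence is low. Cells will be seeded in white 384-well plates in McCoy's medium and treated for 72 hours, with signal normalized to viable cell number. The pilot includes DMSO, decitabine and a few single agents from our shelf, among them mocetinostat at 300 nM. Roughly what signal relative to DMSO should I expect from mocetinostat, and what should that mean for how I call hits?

Mocetinostat inhibits class I histone deacetylases, and the usual expectation is that such compounds barely reactivate a densely methylated promoter unless methylation is first weakened. That expectation comes from cells with intact DNMT1, including ordinary HCT116, where a little decitabine makes deacetylase inhibitors much more effective. Your line has only 10–15% of normal DNMT1, in truncated form, so it may already supply the equivalent of that priming.

Your dense methylation and low baseline show that SFRP1 is still off, but they don't tell you how securely. With little maintenance capacity to spare, and less DNMT1 available to recruit repressors, silencing can depend much more on deacetylation. A concentration of 300 nM is around the range where mocetinostat acts in cells, and 72 hours allows ample time for luciferase to accumulate. Some growth inhibition is likely, but your viability normalization should handle that unless few cells survive. A low baseline also means that modest absolute expression produces a large fold change.

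I would therefore expect a clear positive, on the order of tenfold over DMSO. That magnitude is a mechanistic guess, and anything from severalfold to a few tens of fold would be unsurprising. Your pilot will supply the actual number and show how close it comes to decitabine. Natural-product collections can contain deacetylase inhibitors and other chromatin-active compounds, and raising the threshold would not reliably exclude them, while it would discard weak demethylators.

The main risk is that you label compounds as demethylating when they merely relieve chromatin repression in a sensitized line. Run the pilot with mocetinostat as a control for that competing mechanism, and set your threshold from the DMSO variation. Call primary hits SFRP1 reactivators, and describe them as demethylating only after bisulfite sequencing shows loss of promoter methylation.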